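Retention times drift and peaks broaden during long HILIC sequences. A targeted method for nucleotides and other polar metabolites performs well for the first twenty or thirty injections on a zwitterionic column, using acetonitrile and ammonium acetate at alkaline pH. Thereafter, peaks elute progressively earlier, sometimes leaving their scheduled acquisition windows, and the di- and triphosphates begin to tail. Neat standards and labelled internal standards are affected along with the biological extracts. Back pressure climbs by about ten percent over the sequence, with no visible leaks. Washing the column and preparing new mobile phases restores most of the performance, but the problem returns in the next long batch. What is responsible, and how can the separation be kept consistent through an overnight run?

The likeliest cause is extract residue accumulating on the column. Phospholipids, salts and leftover protein alter the surface and its water layer, which explains the rising pressure and why neat standards suffer too. Ageing mobile phase may contribute, because ammonia escapes and the pH falls. Trace metals could add to the phosphate tailing.

To separate these, inject a standard when performance has slipped, then repeat after changing only the mobile phases, only the guard, and finally after washing. Recovery with fresh solvent points to the buffer, while recovery with a new guard or wash points to fouling. Forty standard injections on a clean column will confirm whether drift needs matrix.

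Start by loading less. Precipitate with four volumes of cold organic solvent, centrifuge at about 16,000 g for ten minutes, dilute as far as sensitivity allows and inject 1 to 2 µL. Spin again after the final acetonitrile addition, since material can otherwise precipitate in the vial or column. Fit a guard and an inline filter. If you add phospholipid removal, check triphosphate recovery, because zirconia sorbents bind nucleotides.

End each gradient with three to five column volumes at 60 to 80% aqueous, within the column's limits, then re-equilibrate for at least ten. Keep this timing identical throughout and hold the oven at about 30 °C.

Prepare mobile phases for each batch, cap them well and use 10 to 20 mM buffer, keeping about 10% water in the organic bottle to prevent precipitation. Check the pH limit too, as silica phases tolerate pH 9 less well than polymeric ones. If only the phosphates still tail, try 5 µM medronic acid or a metal-free flow path.

For the next run, condition with five to ten pooled extracts, repeat that QC every ten injections and widen the acquisition windows. If drift persists, program a longer wash and full re-equilibration every twenty samples, and replace the column once washing stops restoring it.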